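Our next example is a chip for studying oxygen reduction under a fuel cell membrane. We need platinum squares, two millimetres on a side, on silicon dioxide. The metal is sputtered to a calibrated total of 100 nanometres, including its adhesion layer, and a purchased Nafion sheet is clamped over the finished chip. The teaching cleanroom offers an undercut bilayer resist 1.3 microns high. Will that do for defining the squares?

Yes, use the standard bilayer. Pattern it, sputter, dissolve it and inspect the edges. You would start with fifteen to twenty microns if you were lifting off spin-cast Nafion, because that coating begins as tens of microns of liquid and may dry into a single sheet over low walls. But our squares are sputtered, so they have no wet stage, and the Nafion is simply clamped on afterwards. The solid film's thickness is the right comparison here, and an undercut resist thirteen times taller leaves plenty of room.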